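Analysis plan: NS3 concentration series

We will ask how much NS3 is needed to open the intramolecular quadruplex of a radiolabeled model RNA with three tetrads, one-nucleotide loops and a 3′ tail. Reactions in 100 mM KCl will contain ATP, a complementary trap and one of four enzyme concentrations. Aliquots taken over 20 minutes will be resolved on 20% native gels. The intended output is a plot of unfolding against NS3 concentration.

The primary outcome will be loss of the intramolecular band. An RNA of this design also forms an intermolecular quadruplex, and either form gives the same duplex once opened. With NS3, substantial duplex appears as the intermolecular form dwindles, while the intramolecular form shows no measurable decrease. A duplex curve would therefore assign activity to the wrong species. Subtracting the enzyme-free reaction would not rescue it, because NS3 disrupts more intermolecular material than trap does alone.

Each concentration, and a trap-only series, will have its own time-zero sample. We will integrate all RNA bands, including those behind the duplex, and divide each by their sum. Intramolecular loss will be the fraction at zero minus the fraction at each later time. We will also calculate duplex gain over the same interval. Gain that reproducibly exceeds loss will show that another species contributes.

The concentration plot will display intramolecular loss beside the trap-only value. Wherever that band stays level, we will record no detectable net intramolecular unfolding, whatever the duplex yield.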